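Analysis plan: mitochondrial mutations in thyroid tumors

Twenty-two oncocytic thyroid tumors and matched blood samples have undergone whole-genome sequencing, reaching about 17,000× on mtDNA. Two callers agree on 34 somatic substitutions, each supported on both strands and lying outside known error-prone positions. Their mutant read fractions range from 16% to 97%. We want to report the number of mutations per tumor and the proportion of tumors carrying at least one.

Deep tumor mtDNA data can give inflated counts when calls accumulate at 1–5% heteroplasmy, where systematic errors, often marked by excess T>G, can survive standard filters. Our lowest call is at 16%, so that concern does not apply, and all 34 substitutions will be counted as called. We will tabulate mutations for each of the 22 tumors, including those with none, and give the mean and range. The proportion with at least one mutation will be presented with an exact binomial 95% confidence interval, alongside the calling criteria.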